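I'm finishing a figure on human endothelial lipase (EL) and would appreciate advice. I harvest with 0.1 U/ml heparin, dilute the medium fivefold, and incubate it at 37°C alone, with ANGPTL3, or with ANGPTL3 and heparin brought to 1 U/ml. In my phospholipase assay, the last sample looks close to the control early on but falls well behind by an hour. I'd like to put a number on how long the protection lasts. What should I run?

Add an EL sample with 1 U/ml heparin and no ANGPTL3, and use it as the baseline for your protected sample at every time point. Protection may not be wearing off at all. Heparin can itself reduce soluble EL's half-life at 37°C from around 25 minutes to around 15, even while keeping ANGPTL3 from acting. That alone would leave about a third of your control's activity after an hour, and scaling to time zero would not correct it. Those figures have narrow support, so measure the decay in your own medium.

1. Account for carryover. Your dilution leaves 0.02 U/ml, which should be the same in every tube before further additions. Compare with a heparin-free harvest to see whether it affects stability or ANGPTL3 sensitivity.
2. Assemble your three conditions and the new one in the cold, with heparin going in ahead of ANGPTL3. It prevents inhibition but cannot reverse it.
3. Start them together at 37°C, and chill samples taken at 0, 5, 10, 20, 30 and 60 minutes.
4. Assay at room temperature, and subtract the blank from each linear slope.
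5. For each time, compute inhibition as 1 − (rate with ANGPTL3 / rate without it), always pairing samples with equal heparin.
6. Regress ln(rate) on incubation time, leaving out points close to background. The decay constant k is the negative of the slope, and half-life is ln(2)/k. For a curved plot, interpolate when activity reaches 50%. Keep comparisons within one harvest.
7. Spike heparin into a spare control aliquot immediately before the assay. If its rate drops at once, investigate interference with the readout.

If the two high-heparin curves coincide, report that protection lasted throughout the measurable period. Only a growing gap between those two curves would suggest that ANGPTL3 is still acting.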